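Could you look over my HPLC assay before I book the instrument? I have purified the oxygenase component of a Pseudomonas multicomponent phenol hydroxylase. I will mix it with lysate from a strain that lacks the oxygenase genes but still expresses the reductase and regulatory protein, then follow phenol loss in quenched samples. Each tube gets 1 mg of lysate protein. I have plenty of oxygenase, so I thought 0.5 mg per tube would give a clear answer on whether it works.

Centre the experiment on 0.1 mg per tube, a tenth of your lysate protein. Your deletion strain supplies a fixed pool of partners, and too much oxygenase can reduce overall turnover, probably by spreading them across incomplete complexes. Even 0.25 mg might give a false negative, so a flat trace at 0.5 mg would tell you little.

1. Set up 0, 25, 50, 100 and 200 µg of oxygenase with identical lysate, phenol and NADH. My starting ratio is a tentative one from isoprene monooxygenase, so your optimum could lie elsewhere.
2. Quench several time points per tube to obtain initial rates, and include a buffer blank.
3. Assay active parent-strain lysate with and without 200 µg. A slowdown would show that the preparation inhibits a working system.
4. Find the doses where twice the protein gives twice the net rate. For those, divide the rate above the zero-dose control by oxygenase mass, and report it as apparent specific activity.
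5. If phenol stays level, go lower or add purified regulatory protein equimolar with the oxygenase before blaming the purification.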